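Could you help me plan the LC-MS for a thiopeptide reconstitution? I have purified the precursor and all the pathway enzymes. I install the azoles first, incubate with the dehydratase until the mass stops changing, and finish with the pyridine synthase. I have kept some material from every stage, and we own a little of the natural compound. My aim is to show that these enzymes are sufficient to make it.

Measure the linear peptide from just before the pyridine synthase went in, and count its water losses. Allow 20.026 Da per azole and 18.011 Da per dehydration. Since dehydration finished without competition from ring closure, expect every remaining serine to have reacted, and possibly threonines. Native azoles do not guarantee that a normally spared serine survives. In lactazole, this schedule dehydrates five serines instead of four, leaving the main product 18 Da light.

Next, subtract the leader amide and 18.011 Da from your measured mass to predict the macrocycle. Extract that ion, the native ion and one water either side, using 0.1 m/z windows. Check for released leader and stalled precursor, locate the dehydrations by MS/MS, and compare retention and fragmentation with your standard.

Finally, try two more schedules. Add dehydratase and synthase together after the azoles, which leaves lactazole 18 Da heavy, and add everything at once, which gives native lactazole. The competition model is inferred from one pathway, and others do work azoles-first, so let these reactions decide for yours.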